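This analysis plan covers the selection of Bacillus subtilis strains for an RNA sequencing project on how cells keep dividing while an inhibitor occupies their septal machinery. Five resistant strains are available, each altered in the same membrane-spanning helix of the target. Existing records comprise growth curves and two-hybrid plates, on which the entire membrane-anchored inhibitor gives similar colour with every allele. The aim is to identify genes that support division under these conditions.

Strains will qualify only after we verify that inhibitor reaches their septa. The plates cannot establish this, because helix substitutions can prevent recruitment while sparing the full-length signal. How commonly this happens is unknown, so every allele will be checked.

The primary measure will be the number of rings containing fluorescent inhibitor divided by the number identified with an independent division marker. Each allele will replace the native gene, and immunoblots must show intact fusion at levels similar to the parent's.

We will then seek a stable inhibitor fragment that localizes alone, whether or not it blocks division. If one exists, it will be tested beside the entire protein in two-hybrid assays against each target. Co-immunoprecipitation from Bacillus will provide confirmation, normalized to wild type across biological replicates. Cell length will be measured without inhibitor.

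Strains combining lost localization, reduced fragment binding and normal length will be classed as recruitment-defective and excluded. Short strains will be examined for activation. Only strains retaining septal inhibitor will be sequenced, and if none does, we will revise the question.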